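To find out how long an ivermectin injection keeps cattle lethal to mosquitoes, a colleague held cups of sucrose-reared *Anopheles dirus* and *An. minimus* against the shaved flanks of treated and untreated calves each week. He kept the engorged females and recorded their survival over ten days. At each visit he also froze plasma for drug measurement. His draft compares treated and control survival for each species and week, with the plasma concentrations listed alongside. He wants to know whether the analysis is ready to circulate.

Most people would begin by comparing survival curves between treated and untreated animals at each time point, and that is the right approach here.

The plasma column might give a reviewer pause. When plasma itself is offered in a membrane feeder, it understates ivermectin's lethality to *An. dirus* and overstates it for *An. minimus*, relative to whole blood at the same concentration. The drug could then appear to wear off too early for one species and too late for the other, while the controls looked normal.

These mosquitoes, however, bit the calves. They swallowed whole blood, and the frozen plasma served only for chemical analysis. There is no substitute meal to validate and no reason to adjust either species' mortality.

He should keep the species separate, allow for mosquitoes being grouped by calf, and report the treatment effect with a confidence interval for each week. The drug measurements should remain labeled as plasma concentrations. With those ordinary details in place, he can state how long excess mortality persisted and circulate the draft.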